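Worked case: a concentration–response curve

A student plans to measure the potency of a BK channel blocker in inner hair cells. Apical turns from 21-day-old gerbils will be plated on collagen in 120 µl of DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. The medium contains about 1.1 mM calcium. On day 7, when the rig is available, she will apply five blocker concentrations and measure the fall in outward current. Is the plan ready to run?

Poor survival of adult mouse explants might discourage her, but these are apical cells from young gerbils, which remain recordable for at least eight days.

The weak point is the assumption that a living cell keeps its original properties through a week of storage. Some adult properties have to be sustained by ongoing activity. When the surroundings silence that activity, the cell can revert towards an earlier stage.

Inner hair cells are sustained by a depolarising current through transducer channels that are open at rest. Millimolar calcium closes most of them. By day 7 the student should still see a large outward current, but it will be carried by the slow delayed rectifier. A selective BK blocker will do little to it, and a potent compound could be dismissed as weak.

The plan therefore needs changing. In ordinary medium, fast BK current falls from nanoamperes to essentially nothing by about day 5, and the immature inward rectifier reappears, reaching around 100 pA by day 8. These figures are approximate.

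She should buffer the culture medium from the outset to an endolymph-like 40 µM free calcium, using roughly 2.2 mM HEDTA and confirming the result. This opens more transducer channels and helps retain BK. Before adding blocker, she should step from −84 mV to about −25 mV and read the current at 0.7–1 ms, comparing it with acute tissue to confirm that enough remains for a curve.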